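Estimating trial-by-trial adaptation after initial learning

When people learn an unfamiliar cursor gain from endpoint feedback, their trial-by-trial adaptation rate is lower in early trials than in late ones. A rate calculated from the whole session mixes these phases and can make different starting errors look like different adaptation.

In a simulated learner, misjudging the initial gain shifts the whole-session rate while late rates stay consistent. Learning the mapping is the likely explanation in people too, although they may also change strategy with practice. Either way, analyse the phases separately.

The rate is −b1 in the regression e[t+1] − e[t] = b0 + b1·e[t], where e is signed error in a block without catch-trial perturbations. It is approximately one minus the lag-one autocorrelation, so a run of same-signed, decaying errors pulls it down in any system.

To select each person's steady state, take the last 10 trials and calculate the robust mean error and its 95% confidence interval. Add one earlier trial at a time until you reach the first, and keep the window with the narrowest interval. Estimate the rate within that window, for which robust regression is a workable choice.

In a simulated learner with a fixed mapping, this keeps the rate consistent across starting errors, at the cost of discarding early trials. Using the last 30 of 70 trials is similarly consistent but gives wider confidence intervals for the rate. The window's advantage isn't established in people, and shouldn't be assumed where fatigue or drift prevents errors from settling. For a similar task, exclude the initial transient by default, using either the window or a conservative preset cutoff.

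A consistent rate does not prove correction, because independent noise alone gives a rate near one.

If your conclusion hangs on the rate, compare estimates from all trials, the window and a fixed late block. If the late estimates disagree or errors still drift, first try collecting more trials. Also shuffle the late errors repeatedly, and do not treat a rate within the shuffled range as evidence of correction.

Use all trials when practised participants show flat errors from the start, and use early trials when you are asking how quickly a mapping is acquired. A fixed late block is adequate when learning clearly ends before it. Otherwise, select each person's steady-state window and report the rate from those trials.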